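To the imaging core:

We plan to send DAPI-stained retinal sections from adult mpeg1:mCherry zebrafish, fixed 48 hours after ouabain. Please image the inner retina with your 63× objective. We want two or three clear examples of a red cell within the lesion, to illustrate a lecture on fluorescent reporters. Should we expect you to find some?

From the core:

Red autofluorescence from photoreceptors often worries people, but they lie outside the layers you want imaged.

Your request does involve finding cells by a label just after an injury, when some may fail to show it. Blood analysers run into this when isolated neutrophils shed the enzyme used to recognise them and are undercounted. In retinas like yours, many apparent macrophages lack mCherry, so a census would require L-plastin staining, backed by Mpx and H&E.

Such omissions mislead only when the visible cells are taken to represent the whole population. You need a few examples, and a subset of cells does express the reporter at 48 hours. However many dark neighbours they have, those cells will serve. Expect us to find them, and send the slides as planned. We will image mCherry and DAPI and return the three clearest fields.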